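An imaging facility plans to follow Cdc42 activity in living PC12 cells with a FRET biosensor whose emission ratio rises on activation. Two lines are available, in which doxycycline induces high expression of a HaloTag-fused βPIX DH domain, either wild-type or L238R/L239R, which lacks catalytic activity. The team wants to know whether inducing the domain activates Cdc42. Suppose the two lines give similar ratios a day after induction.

**Question 1. Would similar ratios show that the domain leaves Cdc42 alone?**

No. They would be expected if neither fragment did anything, but could also occur if both activated Cdc42. In PC12 cells, overexpressing the βPIX DH domain increases GTP-bound Cdc42 even when catalysis is disabled. The probable reason is that the fragment competes for myosin II, allowing the cell's own exchange factors to escape inhibition. A biosensor reports activation whichever exchange factor causes it, so imaging does not repair a comparison that hides shared effects.

**Question 2. What should the team do to find out?**

Above all, it should add a line that expresses HaloTag alone from the same inducible vector, with the same sensor. Results with the dead fragment are not uniform across labs, so this comparison must be made in the facility's own cells.

Induce all three lines together and image them after the same interval with identical settings. Subtract background, calculate FRET emission divided by donor emission for each cell, and compare each fragment with the tag line across independent inductions. Sister dishes harvested at that time can supply the biochemical measure, Cdc42-GTP divided by total Cdc42.

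The team should also examine myosin association. One suitable approach is to recover endogenous βPIX with an antibody that recognises a region outside the DH domain, then blot for myosin IIB and βPIX. Less myosin per unit of βPIX than in the tag line shows that association has fallen, though it does not demonstrate direct competition.

**Question 3. How should the mutant line be used afterwards?**

If it is shown to leave the readout unchanged relative to HaloTag, it is a reasonable negative control for that readout. If it reproducibly lowers activity, it can serve as an inhibitor. If it raises activity, treat it as an activating perturbation. In every case, answer the original question by comparing the wild-type line with the HaloTag line.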